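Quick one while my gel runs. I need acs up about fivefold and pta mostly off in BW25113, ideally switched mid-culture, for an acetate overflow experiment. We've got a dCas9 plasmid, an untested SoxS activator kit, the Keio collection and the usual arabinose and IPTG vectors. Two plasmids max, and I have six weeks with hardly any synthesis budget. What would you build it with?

I'd use CRISPRi for pta and put acs on the arabinose vector. Skip the SoxS kit, since tuning it on the native acs promoter could eat your six weeks.

1. In weeks one and two, amplify acs with a ribosome binding site and clone it under pBAD, preferably low copy. Put an IPTG-inducible sgRNA with lacI on the dCas9 plasmid, or use a constitutive guide if dCas9 is already tightly inducible. Check origins and markers for compatibility.
2. In week three, test three guides binding the non-template strand early in pta, which should largely spare upstream ackA. Titrate arabinose from 0.0002 to 0.2% and measure both transcripts by RT-qPCR.
3. In weeks four to six, measure growth and acetate with each change alone, both together and a non-targeting, empty-vector control. Use Keio Δpta as the fully off benchmark.

Induce around OD600 0.05 to 0.1, because existing Pta takes several doublings to dilute out. Glucose represses pBAD, so titrate in your actual medium. If induction is too weak, put acs under IPTG control, even if one inducer then switches both. Acs is also inhibited by acetylation, so fivefold mRNA may not mean fivefold activity.

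If CRISPRi isn't working by week three, use Δpta with inducible acs, giving up only the pta switch.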